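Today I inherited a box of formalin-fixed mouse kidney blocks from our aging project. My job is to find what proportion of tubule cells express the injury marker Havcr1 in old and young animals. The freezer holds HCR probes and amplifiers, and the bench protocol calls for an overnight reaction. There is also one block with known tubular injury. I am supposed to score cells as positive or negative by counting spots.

A rushed answer could label healthy tubules as injured. If I leave the usual 60 nM hairpins on all night, some spots may form without any Havcr1 behind them, and with a rare marker even a few false positives matter. I can't simply cut the reaction short, because dim spots would disappear into the autofluorescence of the tubules.

So I'll adjust concentration and hold the time at 12 to 16 hours. My first choice is 6 nM. With one target, that means 1 µL of each of two 3 µM hairpins, separately heated and cooled, in 498 µL of amplification buffer.

Support for that number is slim, and I can't assume it carries over from human tissue to mouse kidney. I'll cut the injured block serially and try 6, 20 and 60 nM, giving each a no-probe partner. One more section will get no hairpins, so I can separate tubular glow from stray amplification. The weakest mix that keeps the injured cells detectable is the one I'll use for both age groups.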